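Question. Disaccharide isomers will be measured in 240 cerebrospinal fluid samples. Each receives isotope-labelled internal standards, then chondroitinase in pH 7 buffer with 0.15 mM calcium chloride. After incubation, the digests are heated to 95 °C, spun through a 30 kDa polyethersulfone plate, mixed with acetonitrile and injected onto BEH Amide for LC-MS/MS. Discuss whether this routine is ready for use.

Model answer. Losses during filtration are a natural concern, but the internal standards go in first and correct for them. The weakness is that cleanup relies on size. Small substances, whether supplied by the buffer or shed by the filter, accompany the analyte and can disturb the measurement.

Calcium is one such substance. Limited evidence indicates that digests like these quickly erode BEH Amide resolution, probably through that ion, so later samples risk overlapping isomers and falsely high values. Polyethersulfone plates can also release PEG-like polymers.

Two changes are needed. Between digestion and heating, add EDTA to 2.5 mM in samples, calibrators and blanks. Heat is enough to stop the enzyme, but the EDTA is there to keep the column working. Also replace the plate with regenerated cellulose, avoiding polypropylene, which can leach too. Before committing specimens, pass water and acetonitrile through one well and scan for peaks spaced 44 Da apart.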